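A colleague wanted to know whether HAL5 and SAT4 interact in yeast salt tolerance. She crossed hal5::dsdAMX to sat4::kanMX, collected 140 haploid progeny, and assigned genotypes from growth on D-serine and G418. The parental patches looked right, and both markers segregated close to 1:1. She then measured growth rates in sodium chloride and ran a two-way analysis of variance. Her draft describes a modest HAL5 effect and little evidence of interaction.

Genotype HAL5 by PCR in every assayed strain before accepting this conclusion. Use an outside primer with two inside primers, one for the cassette and one for the intact gene, so that the alleles yield different bands. Recheck disagreements from single colonies, omit unresolved calls, and rerun the analysis.

D-serine scoring can fail considerably more often than G418 scoring, and mixing the classes could have hidden an interaction. Her controls cannot exclude this, because progeny may respond differently from their parents and mistakes in both directions can preserve a 1:1 ratio.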